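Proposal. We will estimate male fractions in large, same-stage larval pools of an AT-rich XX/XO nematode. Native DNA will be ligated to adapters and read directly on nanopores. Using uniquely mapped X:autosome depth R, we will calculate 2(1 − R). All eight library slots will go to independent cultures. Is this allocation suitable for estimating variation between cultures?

Review. Inferring proportions from reads is risky when a mixture is copied first, because some members outcompete others. PCR on reptile blood, for example, can conceal one parasite by preferring its relative. Similarly, amplified *Strongyloides ratti* females can give R near 0.68, probably through poor copying of their AT-richer X, creating apparent males. Experience differs between labs, so with amplified libraries I would request slots to check the female baseline.

Amplification bias needs amplification, however, and this proposal reads the original molecules. Neither library preparation nor sequencing copies them. Any remaining bias should be smaller and shared across cultures, so keep all eight slots for comparing them, treating the absolute male fractions as provisional until you have checked depth against GC in the same reads.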